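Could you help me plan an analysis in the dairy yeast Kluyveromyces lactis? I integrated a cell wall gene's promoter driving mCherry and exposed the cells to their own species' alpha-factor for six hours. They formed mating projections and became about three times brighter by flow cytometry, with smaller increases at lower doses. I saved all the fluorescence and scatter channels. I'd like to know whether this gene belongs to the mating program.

First find out how much an unregulated reporter brightens. In sensitized Saccharomyces cerevisiae, pheromone can increase protein per cell around three- to fourfold even from constitutive promoters. That increase is dose-dependent and needs Ste12, just as real induction does. I don't know its size in K. lactis, so measure it directly.

1. Integrate mCherry at the same locus under two constitutive K. lactis promoters. Treat these strains, your test strain and the untagged parent together at every dose.
2. Gate generously enough to include cells with projections, and subtract the identically treated parent's fluorescence to obtain F.
3. Calculate N = F/SSC using linear side scatter, then N(treated)/N(untreated).
4. Check that both controls now give about one. This is the crucial test of whether scatter captures the effect in your species.
5. As a cross-check, divide your promoter's raw fold change by that of the controls, including uncertainty from both.

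A corrected value near one means no detectable specific regulation. A value clearly above one warrants mRNA confirmation before you assign the gene to the mating program.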